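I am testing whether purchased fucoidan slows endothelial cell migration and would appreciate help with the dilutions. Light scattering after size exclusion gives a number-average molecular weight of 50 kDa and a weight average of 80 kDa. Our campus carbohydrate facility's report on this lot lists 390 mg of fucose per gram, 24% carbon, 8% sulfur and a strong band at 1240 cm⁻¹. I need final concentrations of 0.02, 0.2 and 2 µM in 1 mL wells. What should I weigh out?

You can use the ordinary conversion. Molecular weight misleads when it stands in for identity in a powder whose fucose and sulfate have never been measured. Your facility has independently established both for this lot, so no repeat testing is needed.

Use the number average, since molarity counts chains. At 50 kDa, 1 µM equals 50 µg/mL, making your doses 1, 10 and 100 µg/mL.

1. Dissolve 10 mg in sterile buffered saline to a final volume of 2 mL, correcting the weight for moisture if you know it. This gives 5 mg/mL, or nominally 100 µM.

2. Pass the stock through a low-binding sterile filter, then make two serial tenfold dilutions to obtain 10 and 1 µM.

3. Add 20 µL of the appropriate solution to 980 µL of medium. Give control wells 20 µL of saline.

4. Run replicate wells and monitor viability, so that cell loss is not read as slower migration.

Report the lot, the facility's composition data, both molecular weight averages and the mass concentrations alongside the nominal molarities.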